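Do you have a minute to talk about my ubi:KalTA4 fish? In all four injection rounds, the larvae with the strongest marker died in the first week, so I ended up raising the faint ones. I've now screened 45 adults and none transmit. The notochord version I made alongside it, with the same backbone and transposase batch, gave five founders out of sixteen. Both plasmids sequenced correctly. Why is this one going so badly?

Most likely KalTA4 is toxic when expressed throughout the fish. It has a gentler activation domain than Gal4-VP16, but keeps the Gal4 DNA-binding domain, which is probably much of the problem. Larvae with plenty of integration died, leaving you the faint ones, which were least likely to carry it in the germline. The notochord version confines the burden to one tissue, and its success clears your backbone, transposase and technique. At that founder rate you'd have expected about fourteen from 45, so this isn't bad luck.

Two other possibilities are worth checking:

- The ubi prep could be dirty or more concentrated than you think, which sequencing wouldn't show. Repurify and requantify it, then inject with and without transposase, alongside ubi:GFP with transposase. Deaths only with KalTA4 plus transposase point to expression toxicity, while rescue by cleanup points to the prep.
- You could be missing carriers because they die early or silence the marker. Cross a few adults to a good UAS reporter, look on day one before discarding abnormal embryos, and PCR pooled embryos for KalTA4. If that's negative, I'd stop screening these fish.

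I wouldn't do a fifth round unchanged. The best replacement depends on what you need:

- For broad expression, I'd make hsp70l:QF-VPR and start with one-hour shocks at 37°C from day two. QF's DNA-binding domain is much better tolerated, but needs QUAS responders.
- To keep your UAS responders, try hsp70l:KalTA4 or ubi:KalTA4-ERT2. The latter stays largely inactive while the fish grow, but still puts Gal4 everywhere, so pilot it. Start with 1 to 2 µM 4-hydroxytamoxifen, protected from light, and include untreated siblings to check leakiness.
- If it must be constitutive, request an established broad driver, or titrate ubi:QF-VPR from 1 to 15 pg. Even then, expect few founders and weak lines. Gal4FF shares KalTA4's binding domain and may fail the same way.
- If you only need to test responders, inject KalTA4 mRNA or use your notochord line.

Before committing tank space again, sort larvae into bright, medium and faint groups and count survival to day ten. If the bright ones still die selectively, change the design then, and save yourself three months of waiting.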